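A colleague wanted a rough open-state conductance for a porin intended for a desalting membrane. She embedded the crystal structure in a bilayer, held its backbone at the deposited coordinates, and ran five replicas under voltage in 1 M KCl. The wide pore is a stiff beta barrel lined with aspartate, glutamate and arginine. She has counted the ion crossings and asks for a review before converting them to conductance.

Holding the backbone preserves the experimental structure, but it can make a closed channel conduct when closure requires helices to move inward and dry a hydrophobic cavity. This pore is a stiff barrel with a charged, water-attracting lining, so there is no such drying transition to suppress. Her setup suits an open-state estimate, and she should proceed. For each replica, she should divide the net charge carried by both ion species by the elapsed time, then divide by voltage. She can report the mean and spread, noting the restraints.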